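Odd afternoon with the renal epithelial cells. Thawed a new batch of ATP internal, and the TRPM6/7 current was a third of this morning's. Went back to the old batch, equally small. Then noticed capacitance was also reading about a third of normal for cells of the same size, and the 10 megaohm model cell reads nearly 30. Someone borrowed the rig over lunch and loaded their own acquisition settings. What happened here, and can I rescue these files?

The borrowed settings almost certainly changed the scaling between amplifier and software. Current recorded at a third of its true size makes capacitance read a third and resistance read triple, just as you found. The model cell clears both your cells and your ATP.

Most likely the current channel's scale factor is wrong, or gain telegraphing is off. Less likely, the command scaling is wrong and the cells received a third of the intended voltage. Before changing anything, save the borrowed configuration and record the model cell with it. Check a 10 mV step on the amplifier's own meter or an oscilloscope. A true 10 mV, giving 1 nA through 10 megaohms, means only the recorded current is wrong.

In that case the files are recoverable. Get the exact factor by comparing the file headers with the true gain, confirm it against the model cell, and rescale copies of the currents and capacitances. Any pA/pF values calculated from the same misscaled signal should already be right. Check resistance estimates too.

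If the command was wrong, you can correct the voltage axis, but you'll need to repeat the recordings for the voltages you never reached.

Finally, reload your settings from a morning file, confirm the model cell reads 10 megaohms, and keep a read-only copy of that configuration.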